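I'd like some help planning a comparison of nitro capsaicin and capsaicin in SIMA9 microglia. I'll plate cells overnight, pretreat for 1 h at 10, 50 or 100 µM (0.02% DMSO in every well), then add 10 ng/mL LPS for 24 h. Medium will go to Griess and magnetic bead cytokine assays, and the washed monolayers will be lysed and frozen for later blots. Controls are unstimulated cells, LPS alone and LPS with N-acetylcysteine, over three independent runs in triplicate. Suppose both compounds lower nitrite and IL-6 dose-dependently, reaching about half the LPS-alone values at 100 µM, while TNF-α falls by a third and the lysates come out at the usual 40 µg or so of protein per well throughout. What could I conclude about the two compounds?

Griess and cytokine assays were established on cultures such as adherent macrophages, and reading them per well assumes comparable numbers of living cells. That deserves checking here, because SIMA9 cells can attach loosely and 100 µM of a capsaicinoid for 24 hours could be toxic. To halve secretion through cell loss alone, however, treatment would have to remove about half the cells. Dead microglia generally detach and wash away, so the lysates should then contain nearer 20 µg of protein. They contain the usual 40 µg throughout. Modest toxicity or metabolic stress could escape this measure, but cell loss on the required scale is implausible. The smaller fall in TNF-α is compatible with this, although it proves little alone because TNF-α is released early.

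The Griess method also assumes that the test compound neither supplies nor consumes nitrite. A nitroaromatic could contribute colour or a little nitrite, and a phenol could intercept nitrosating species. Added signal would understate inhibition, while scavenging would overstate it, but neither explains the parallel fall in IL-6 measured on washed beads. Cell-free wells containing each compound, with and without a nitrite spike, would settle any small correction. Vehicle cannot explain the trend because DMSO is low and identical in every well.

The supported conclusion is that both compounds dose-dependently dampen LPS-induced inflammatory mediator output in SIMA9 cells, without appreciable cell loss. Nitrite and IL-6 reach half inhibition at around 100 µM nominal concentration, and TNF-α is reduced less. Nitro capsaicin thus retains capsaicin's activity, with no evident advantage in this range, although three concentrations cannot establish identical potency. The results do not identify a mechanism or implicate TRPV1, since these concentrations far exceed those capsaicin needs to activate it. Blotting the saved lysates for iNOS would show whether the lower nitrite reflects reduced enzyme expression.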